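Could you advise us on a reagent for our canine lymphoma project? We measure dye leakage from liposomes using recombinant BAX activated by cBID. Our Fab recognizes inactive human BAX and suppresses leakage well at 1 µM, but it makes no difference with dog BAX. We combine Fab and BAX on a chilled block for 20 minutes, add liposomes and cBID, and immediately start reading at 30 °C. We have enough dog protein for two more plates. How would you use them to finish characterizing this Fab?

Dye that has escaped a liposome does not return, so your Fab has to capture BAX before cBID activates it. Human BAX evidently binds well enough under your protocol. Dog BAX may bind more slowly, leave the chilled block mostly free, and lose its inactive shape before the Fab catches up. More replicates would only repeat that race. The most useful change is to incubate Fab and BAX at 30 °C before adding cBID.

Use the first plate to compare temperatures. Prepare both proteins with and without 1 µM Fab, and hold one set on ice and another at 30 °C for 30 minutes. Save a little of each for a native gel, then add liposomes and cBID and read normally.

Include identically warmed wells that never receive cBID, with and without Fab, because heat can activate BAX. Also confirm that warmed BAX without Fab still responds to cBID. If the protein spoils during the incubation, you cannot use this approach. The result that supports slow binding is a larger gel shift together with less leakage in the warmed dog samples.

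Use the second plate if protection is partial. Lengthen the warm incubation until the shift stops increasing, then titrate the Fab upward. If you can obtain kinetics, the highest attainable occupancy is C/(C + KD), and reaching 95% of that takes 3/(kon × C + koff). A Fab has one site, so C is its molar concentration, provided it is in excess over BAX. If KD is near your 1 µM dose, expect only about half the BAX to be bound however long you wait. Treat constants from 25 °C as approximate, and do not apply them to the chilled block.

Record the dose, time and temperature with your verdict, and leave dog reactivity undecided until then. This rescue has little evidence across different antibodies, and it will not help if dog BAX lacks the epitope.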